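A plaque assay estimates how many Toxoplasma parasites survive a drug by counting the holes they make in a sheet of host cells. Under atovaquone, certain DNA repair mutants remain alive but need about twelve days to make holes. Read within the standard week, they count as dead.

More generally, a test that waits for a visible consequence reports nothing whenever that consequence is still on its way.

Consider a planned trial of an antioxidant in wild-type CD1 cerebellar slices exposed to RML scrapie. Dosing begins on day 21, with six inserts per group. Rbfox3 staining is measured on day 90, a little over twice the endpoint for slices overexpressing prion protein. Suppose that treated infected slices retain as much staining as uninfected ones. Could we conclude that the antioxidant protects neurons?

The claim rests on something having failed to happen by a date adapted from a faster system. Slow cases pass such a date unchanged, whatever their eventual fate. Neuron loss is the counterpart of the hole in the cell sheet, and on day 90 it is not expected even without treatment. An inert compound would therefore look fully protective. Nothing about protection could be concluded.

In wild-type slices, as in the animals, damage trails far behind infection. Prion load flattens near day 77, while loss of neurons and synapses emerges from roughly day 140. Sparse sampling leaves the exact onset uncertain. Since sound cultures live for 168 days, make that the primary comparison, with another harvest on day 140. Include vehicle-treated infected slices, and judge the antioxidant only if they have lost Rbfox3 and Syn1 signal relative to age-matched mocks.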